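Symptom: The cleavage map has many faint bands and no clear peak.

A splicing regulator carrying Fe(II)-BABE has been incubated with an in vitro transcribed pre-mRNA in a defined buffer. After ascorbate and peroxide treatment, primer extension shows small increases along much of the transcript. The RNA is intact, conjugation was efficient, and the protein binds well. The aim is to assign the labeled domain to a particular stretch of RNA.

Most people first repurify everything to remove radical scavengers. That leaves a likely cause untouched, because a loosely specific protein can cut from many weak sites on exposed, unstructured RNA.

Instead, add splicing-competent nuclear extract to 9% (v/v), together with 1 mM ATP and 20 mM creatine phosphate. Its RNA-binding proteins probably fill the weak sites, and contrast can improve despite some scavenging. Reticulocyte lysate is no substitute, as its catalase removes the peroxide.

Keep RNA at 0.1 µM and try both 0.9 and 1.2 µM conjugate, even if less saturates it in buffer. Allow 30–45 minutes at 30°C for binding, chill, and cleave on ice for 10 minutes with 5 mM fresh ascorbic acid and 0.025% H₂O₂.

Score normalized bands against mock-conjugated cysteine-free protein in identical extract. A doubling or more counts as strong, and increases of 1.2- to 2-fold need repeating. This remedy has only limited, qualitative support, so confirm it against an extract-free set. If the map stays diffuse, choose an RNA with fewer possible binding registers.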